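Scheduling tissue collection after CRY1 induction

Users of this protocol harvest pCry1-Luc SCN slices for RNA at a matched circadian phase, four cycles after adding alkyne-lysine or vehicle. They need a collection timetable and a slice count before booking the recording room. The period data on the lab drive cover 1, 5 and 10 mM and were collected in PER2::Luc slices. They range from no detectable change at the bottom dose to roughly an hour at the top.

1. Check which proteins each reporter alters. The archived line carries a fusion of PER2, a CRY1 partner, while pCry1-Luc leaves it intact. Expect your slices to respond more strongly even if their baselines match the archive.

2. Add 0.7–1 h to each archived period increase before calculating times. This matters most, because period errors accumulate every cycle. Plan on nearly an hour at 1 mM and roughly two at 10 mM. A multiplier would wrongly leave 1 mM at zero.

3. Estimate the delay relative to vehicle as cycles elapsed × period increase. After four cycles, allow about three to four hours at 1 mM and seven to eight at 10 mM. Unadjusted values would have you harvesting several hours early, so ordinary rhythmic variation could pass for differential expression.

4. Run both lines in a pilot with a shared virus batch. The correction is weakly established, and differences besides the fusion may contribute. Use your own effects and SDs once available, and recalibrate for any other tissue or manipulation.

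5. Retain 1 mM and size the groups to confirm its period effect. Two comparisons with vehicle at 80% power need about 19 × (SD/effect)² + 1 slices each. A discounted effect of 0.6 h and an SD of 0.6 h give 20. Power the RNA endpoint separately.

6. Prepare 25% more slices at 10 mM and keep 5 mM as a backup. The top dose can halve amplitude and leave some slices impossible to time. Record those exclusions.

7. In companion slices, verify sustained lengthening, recovery after washout, and agreement between luciferase and calcium rhythms. A fixed reporter lag produces a constant offset, whereas a slower clock falls further behind daily. Set final harvest times from the live traces.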